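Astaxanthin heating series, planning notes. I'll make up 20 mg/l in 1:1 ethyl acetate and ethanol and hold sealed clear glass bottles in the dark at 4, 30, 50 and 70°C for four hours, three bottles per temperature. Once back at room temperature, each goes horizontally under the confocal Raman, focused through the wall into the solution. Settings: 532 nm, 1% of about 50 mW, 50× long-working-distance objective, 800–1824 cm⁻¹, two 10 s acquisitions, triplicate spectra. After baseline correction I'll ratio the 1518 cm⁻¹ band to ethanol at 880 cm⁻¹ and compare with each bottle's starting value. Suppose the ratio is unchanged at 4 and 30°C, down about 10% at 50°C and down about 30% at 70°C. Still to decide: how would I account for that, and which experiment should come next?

Let's start with the amounts. We have about 34 µM astaxanthin against roughly 8.5 M ethanol, so we see the pigment only through strong resonance enhancement. Could the glass interfere? Its bands are broad and lie mainly below 1200 cm⁻¹, well away from 1518. Confocal focusing rejects most of the wall signal, and baseline correction separates the remainder from the sharp ethanol band. To fake our result, glass would have to shift the ratio by tens of percent in step with prior heating, although each bottle is its own reference and is read at room temperature. We can dismiss that.

What about the laser? We deliver about 0.5 mW, and molecules diffuse out of a micron-scale focus in milliseconds, against 10 s acquisitions. All bottles get the same exposure, and the cool ones are unchanged, so bleaching doesn't explain the trend either.

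Now let's size the chemistry. Treating the losses as first order gives roughly 0.026 per hour at 50°C and 0.09 at 70°C. Extrapolating predicts only 2–3% loss at 30°C, which we could easily miss. Dissolved oxygen is roughly 2 mM, a sixtyfold excess before counting headspace, so sealing won't starve oxidation. But trans-to-cis isomerisation also occurs over hours at these temperatures, shifting absorption away from 532 nm and weakening resonance. Isomerisation should level off at equilibrium, while oxidation should keep going.

So we have a real, heat-driven loss of all-trans astaxanthin, probably through substantial isomerisation plus some oxidation, in proportions this ratio cannot give us. Next we run a 70°C time course, sampling at 0, 1, 2, 4, 8 and 24 hours under air and under argon, in pressure-rated vials because we're near boiling. We pair Raman with diode-array HPLC. Cis peaks growing with total astaxanthin conserved indicate isomerisation, while a falling total that argon protects indicates oxidation.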